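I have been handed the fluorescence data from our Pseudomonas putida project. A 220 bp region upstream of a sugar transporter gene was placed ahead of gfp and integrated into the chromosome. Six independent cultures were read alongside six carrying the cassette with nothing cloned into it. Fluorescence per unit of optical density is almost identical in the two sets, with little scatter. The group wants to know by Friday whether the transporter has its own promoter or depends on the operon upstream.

Each reading combines cellular autofluorescence, GFP made from stray transcription, and GFP made from any promoter in the insert. Cloning can change the stray part. Our 220 bp might reduce read-through from the chromosome, break an accidental promoter at the junction, or alter the message's stability or translation. If the insert lowers the background and adds a little transcription of its own, it could land exactly on the empty cassette's value. More cultures would only sharpen the wrong comparison.

So what I need most is this same fragment with its promoters disabled.

First, I will locate candidate −10 elements on both strands, using mapped start sites if we have them. I must check that they look like sigma-70 promoters, since other sigma factors need different changes.

Next, I will make one substitution in each, either A to T at −11 or T to A at −7, preserving length, junctions and regulator sites. A divergent promoter sharing that region might be lost too. If several candidates face gfp, I need each single mutant and one lacking them all. Only the last is my baseline, because silencing one promoter can free its neighbor.

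Then I will assay the intact, mutant and empty strains together in the same host and medium. Activity is the intact mean minus the fully inactivated mean. With independent cultures, I square their standard errors, add them, and take the square root.

A reproducible drop means the fragment is active. I would check for an in vitro transcript of the expected size that vanishes with the mutation, though it may be faint. No drop means only that the tested elements showed no activity under these conditions.

Evidence on such background shifts is thin, so I cannot guess the size or direction of ours. On Friday I will report that the fusion matches the empty cassette and weak activity is unresolved.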